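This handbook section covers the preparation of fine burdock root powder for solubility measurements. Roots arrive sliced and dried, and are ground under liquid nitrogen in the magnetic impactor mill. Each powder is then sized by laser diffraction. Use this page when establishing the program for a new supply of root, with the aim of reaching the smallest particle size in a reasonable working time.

A quick run at maximum speed can suggest a size limit about twice what is achievable.

1. Grind matching loads at 8, 10, 12 and 15 per second for four 3-minute cycles, because an intermediate rate may grind finest.
2. Keep the rate with the lowest surface-weighted mean diameter, since extra cycles may never rescue an excessive rate.
3. Afterward, find the shortest duration that reaches the plateau, because further milling wastes time.
4. Recheck neighboring rates with new loads, as evidence for any particular optimum is slim.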